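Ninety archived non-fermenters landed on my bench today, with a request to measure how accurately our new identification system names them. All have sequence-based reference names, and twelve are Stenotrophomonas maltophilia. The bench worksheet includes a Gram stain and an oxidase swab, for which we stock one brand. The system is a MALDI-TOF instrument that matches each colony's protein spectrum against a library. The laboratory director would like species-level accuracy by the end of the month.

Seeing S. maltophilia beside a single brand of oxidase swab makes me ask where that reading goes. It matters when biochemical software folds a separately entered oxidase result into a biotype code. This species can read differently between products, and a positive entry can then produce the name of another non-fermenter. In that setting I would verify the swabs on several confirmed isolates and check positives with a different brand.

Here the name comes from a protein spectrum. The oxidase result stays on the worksheet and plays no part in the match, so it cannot alter the accuracy I'm measuring. I can run an ordinary verification with the supplies we have.

First, I'll fix the scoring rules, using the manufacturer's threshold for a species call and allowing one repeat for a failed or low-confidence spectrum. I'll also note which reference species are missing from the library.

Second, I'll have a colleague code the isolates so that I work without knowing their names. I'll grow fresh subcultures and check their purity. The swabs get their normal positive and negative controls.

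Third, I'll calibrate the instrument, run its control strains and a matrix blank, and spot the isolates as the instructions specify. I'll save the top match and score for every attempt.

Fourth, I'll break the code and sort the results into correct species, genus only, wrong identification and no identification. Accuracy is the number of correct species calls divided by 90. I'll give it with a confidence interval, both for the first attempt and after permitted repeats, and break it down by species.

Finally, I'll investigate mismatches by looking at labeling, mixed growth, spectrum quality, library coverage and the reference assignment. That goes for the twelve S. maltophilia just as for the others. The director will receive those figures together with the preparation method and library version.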